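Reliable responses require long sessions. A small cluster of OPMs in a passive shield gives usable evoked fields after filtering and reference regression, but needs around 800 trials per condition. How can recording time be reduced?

Reducing residual interference is usually the biggest saving, since halving the noise cuts 800 trials to 200. Compare spectra from the empty shield and a participant with the sensors' specification, within your response band.

On existing data, try first-order homogeneous field correction after bad channel removal and regression, projecting any lead fields too. It can halve a small cluster's responses yet remove proportionally more noise, so judge it by signal-to-noise ratio with and without it. It may hurt if interference is weak or nearly parallel sensors see only one field lobe.

If the empty shield is noisy, degauss it, isolate vibration and move nearby equipment away. Use three orthogonal references and fit regression weights by frequency band. If low frequency noise appears only with a participant, suspect movement through the remnant field, so support the head, secure the cables and rezero, adding nulling coils if needed. If the excess is mainly alpha or heartbeat, spatial filtering will help more than shielding.

Next, increase the signal by placing sensors as close to the scalp as heat allows, over the two field extrema, since radial sensors see little directly above the source. Combine channels with a noise-whitened template or denoising source separation, trained on separate trials to avoid bias, and downweight noisy epochs. You can test this on existing data by comparing split-half reliability at 100, 200 and 400 trials.

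Finally, optimise the presentation rate. Early somatosensory responses tolerate 3 to 5 Hz, giving 800 trials in about three to four minutes, whereas the auditory M100 usually benefits from intervals of a second or so. If you only need response strength, steady-state stimulation may be quicker still.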